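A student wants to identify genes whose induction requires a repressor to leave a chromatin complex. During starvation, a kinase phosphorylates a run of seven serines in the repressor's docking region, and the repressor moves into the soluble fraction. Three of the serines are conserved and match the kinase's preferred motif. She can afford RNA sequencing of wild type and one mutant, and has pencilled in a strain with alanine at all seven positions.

Serines that trigger release when phosphorylated can also help a protein bind, so replacing more of them need not trap it more firmly.

**1. How could her chosen strain give a misleading gene list?**

Seven substitutions might loosen the repressor enough for it to leave unphosphorylated. Genes that require its departure would still be induced, and she would miss them.

**2. How should she pick the strain to sequence?**

She should build several at once: the three consensus sites changed to alanine, overlapping pairs of those, the three plus a neighbour, the remaining four, and all seven. After fractionating starved cells beside wild type, she should choose the mutant that stays most bound. A glutamate version of the consensus trio should relieve retention, if the mimic works.

**3. What if the triple stays bound while the sevenfold mutant leaves?**

She should sequence the triple and suspect bypass in the other. Such reversals are sparsely documented, so she should check whether the sevenfold mutant is less phosphorylated yet more easily extracted with salt.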